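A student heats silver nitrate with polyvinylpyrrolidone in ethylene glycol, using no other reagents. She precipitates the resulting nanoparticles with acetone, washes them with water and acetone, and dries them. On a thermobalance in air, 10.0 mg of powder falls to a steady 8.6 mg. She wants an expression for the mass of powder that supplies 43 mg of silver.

Start from a mass balance. Heating removes polymer and solvent, so the residue fraction is R = w + b, where w is silver and b is surviving salt, both per unit mass of powder.

When borohydride is the reductant, acetone can precipitate sodium borate with the particles. Then b is positive and R is only an upper bound on silver. Here the reduction took place in glycol without any boron source, so the borate term vanishes and w = R = 0.86.

The required powder mass is therefore target/R = 43/0.86 = 50 mg.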